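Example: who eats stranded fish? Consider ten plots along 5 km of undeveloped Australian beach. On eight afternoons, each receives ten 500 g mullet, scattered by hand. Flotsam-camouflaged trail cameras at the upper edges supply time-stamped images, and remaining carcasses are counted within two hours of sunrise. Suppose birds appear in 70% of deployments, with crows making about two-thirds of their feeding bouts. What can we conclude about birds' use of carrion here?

I first wonder whether birds could be drawn by the cameras or footprints instead of the fish. Crows are inquisitive and can learn to follow people, but the cameras are camouflaged, there are only eight afternoons, and each plot holds 5 kg of conspicuous food. Human cues might speed discovery slightly, but they would have to account for much of the attendance to change the conclusion. That seems unlikely, and the feeding bouts show that the birds actually eat the fish.

I also consider what happens after dark. Foxes, ghost crabs or the tide could take fish before the morning count, so I can't credit every missing carcass to birds. That doesn't undermine these figures, which come from time-stamped images.

I conclude that birds commonly find and feed on stranded fish at this beach, appearing in about 56 of the 80 deployments, and that crows are the most frequent avian feeders. This applies to patches of mullet available from afternoon to early morning. The crows' two-thirds is a share of bird feeding bouts, so I would need the removal records before saying how much of the carrion they take.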